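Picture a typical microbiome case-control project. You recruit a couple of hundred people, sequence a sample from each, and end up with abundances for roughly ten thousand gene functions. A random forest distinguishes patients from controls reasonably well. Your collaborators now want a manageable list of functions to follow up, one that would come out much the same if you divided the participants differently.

With so many correlated features, rankings wobble, and one bad ranking excludes a feature from a unanimous list. Your importance metric can therefore decide whether anything survives. SHAP has attractive theory, yet it can leave that list empty where averaged Gini importance retains candidates. Accuracy may look the same.

So make ten train/test splits. Inside each training set, grow 20 forests with different seeds and validation subsets, and average their normalized Gini importances. Plot these in descending order, join the endpoints, and keep everything ranked above the point farthest below that line. Refit on the survivors for up to five rounds, recording which appear in ten splits, at least eight, and at least one.

Begin with the round having the best median AUC. If its list is tiny, look earlier, because easily separated classes let you discard informative features without losing accuracy.

Experience across labs is mixed, so compare both metrics on your own identical splits. And remember that a repeatable list still needs confirmation in an independent cohort.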